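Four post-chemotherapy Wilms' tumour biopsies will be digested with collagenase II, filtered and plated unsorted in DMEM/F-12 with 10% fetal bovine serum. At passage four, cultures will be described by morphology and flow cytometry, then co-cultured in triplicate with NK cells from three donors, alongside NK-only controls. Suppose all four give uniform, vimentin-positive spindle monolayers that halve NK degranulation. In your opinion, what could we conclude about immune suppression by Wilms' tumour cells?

The comparison with NK-only wells measures the effect of adding whatever cells survive to passage four. Attributing that effect to tumour requires those cells to be malignant, and nothing in the preparation ensures this. Collagenase releases fibroblasts and other stromal cells along with tumour cells. Chemotherapy often depletes blastema and leaves fibrous tissue, while serum-containing medium on plastic favours fibroblasts over blastemal cells. Even a small starting population could dominate: a rough advantage of two doublings per passage becomes 256-fold over four passages. Overgrowth is therefore likely enough to change the interpretation.

The proposed description would not reveal it. Fibroblasts are uniform, spindle-shaped and vimentin-positive, but so are genuine stromal-type Wilms' cells, and common surface markers such as CD73, CD90 and CD105 overlap too. Agreement among four cultures offers little reassurance, because all four undergo the same selection.

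Nor does the stromal contribution cancel against the control. NK-only wells lack any adherent cells, and non-malignant fibroblasts and mesenchymal stromal cells can themselves suppress NK function through mediators such as prostaglandin E2 and TGF-beta. Halving degranulation is well within what they could plausibly do, so they could account for the whole effect.

The supportable conclusion is that mesenchymal cultures derived from treated Wilms' biopsies suppress NK degranulation in vitro. Suppression by Wilms' tumour cells would remain unestablished, with non-malignant stroma a likely explanation. Each passage-four culture should be tested for somatic changes found in its own tumour, such as a WT1 or CTNNB1 mutation, 11p loss of heterozygosity or a copy-number change, using matched normal DNA and allele fractions to estimate purity. Normal kidney fibroblasts, ideally from the same patients and cultured identically, should be assayed alongside. Genotyping would establish whether tumour cells are responsible, and the fibroblast comparison would show whether the suppression exceeds an ordinary stromal effect.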